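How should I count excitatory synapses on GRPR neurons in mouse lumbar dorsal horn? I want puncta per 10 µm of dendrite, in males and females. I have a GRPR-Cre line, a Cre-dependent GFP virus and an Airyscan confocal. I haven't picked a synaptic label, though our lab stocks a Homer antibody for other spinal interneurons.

**Best answer:** Be careful about borrowing a label from another cell type. A stain can reveal a structure well in one population and poorly in the one beside it, so its record elsewhere doesn't tell you how much you'll miss.

Your stock antibody is such a case, and would make these dendrites seem more sparsely innervated than they are. Homer staining is weak or barely detectable at many synapses on GRPR neurons, for unknown reasons, despite bright puncta nearby and normal Homer1 mRNA.

Label the synapses genetically. In each 300 nl injection, combine about 5 × 10⁹ genome copies of AAV9-hSyn-flex-PSD95-tagRFP with 2.6 × 10⁸ of AAV8-CAG-flex-GFP, and perfuse roughly 18 days later. Count red puncta inside green spines and shafts, using only dendrites that express both constructs. Include fill-only mice of each sex and compare spine densities, since overexpressed PSD95 can change synapse number.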